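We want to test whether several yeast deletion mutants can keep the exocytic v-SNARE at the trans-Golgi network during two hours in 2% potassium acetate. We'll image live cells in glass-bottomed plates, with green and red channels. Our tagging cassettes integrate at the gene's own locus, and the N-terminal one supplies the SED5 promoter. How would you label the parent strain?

You've specified a role and a place, and more than one protein could represent each. Candidates that serve well in fed cells may part company in hungry ones. If yours disperses even in the parent, a mutant has nothing left to lose.

The customary choice, Snc1, would put you in that position, hiding real defects. Expressed at this level, it leaves foci in under 5% of acetate-starved cells. Its paralog Snc2 stays bright on the reshaped trans-Golgi network, although no one knows why.

Use your N-terminal cassette to put one GFP on Snc2. For red, add three mCherry copies to the C-terminus of Drs2. It's an integral membrane protein, which matters because starvation strips peripheral markers such as PI4P sensors from the Golgi. Before making deletions, confirm that most starved parent cells show one to three Drs2 foci, and that Snc2 overlaps them.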